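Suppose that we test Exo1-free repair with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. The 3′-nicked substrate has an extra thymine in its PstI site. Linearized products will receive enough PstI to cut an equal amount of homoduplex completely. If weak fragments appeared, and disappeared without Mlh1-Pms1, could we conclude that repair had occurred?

Weak bands suggest incomplete digestion, but the PstI dose is sufficient. What remains uncertain is an identity assigned wholly from migration. Species that coincide on one scale are tallied together under the familiar name. In mass spectra of dissolved organic matter, for instance, a tidy peak assigned to a sulfur compound can conceal phosphorus-containing ions of almost equal mass.

The hidden contributor here is unrepaired DNA, so we could overstate repair or claim it where none exists. PstI happens to nick the insertion-free strand of this mispaired site efficiently. An Mlh1-Pms1 nick on the opposite strand, within about five nucleotides, then yields the diagnostic fragments without synthesis. Removing Mlh1-Pms1 eliminates both sources and distinguishes neither.

Before concluding anything, run a reaction missing just the polymerase, with Msh2-Msh6 and all other components unchanged. Report both percentages; their difference approximates synthesis-dependent repair. Do not subtract a value obtained without Msh2-Msh6, because polymerase δ can then displace strands more freely and make background look too high. Instead substitute mispair-binding-defective Msh2-Msh6(F337A), with which mispair-dependent repair should disappear.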